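An immunologist who sees reporter cells shining without a stimulus will assume that they are firing spontaneously. But cells carrying the sugar receptor dectin-2 and extra adaptor protein are probably responding to sugar chains in the culture itself. Prolonged culture with a competing sugar, compared with a nonbinding one, can test this.

Now think of legumes, routinely fed a little nitrate because it still allows root nodules to form. That trace already lowers transcripts for the nodule's oxygen carrier, so an experimental dose looks less repressive than it is. In both examples, the supposed zero seems to lie partway up the dose curve.

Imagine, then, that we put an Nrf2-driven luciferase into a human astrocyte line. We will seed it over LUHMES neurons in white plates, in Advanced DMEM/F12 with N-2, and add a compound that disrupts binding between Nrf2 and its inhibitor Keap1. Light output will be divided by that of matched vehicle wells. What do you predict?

Ask where our zero lies. Cells answer to everything around them, and any activation from their surroundings goes into our denominator. The vehicle wells are our shining reporters, and the medium is our plant feed, although here nobody can name the active ingredient. The ratio would come out low, and we might discard a working compound.

We know that this medium can raise Nrf2 activity in primary human astrocytes, with no neurons, cAMP or GDNF, and that Keap1-directed activators can then do nothing measurable in co-culture. That rests on limited enzyme measurements, so for our reporter, suspect roughly no induction and check. Put the line alone into maintenance medium, this medium and Neurobasal/B-27, with and without 10 nM CDDO-Me as a reference activator. If vehicle wells brighten and induction vanishes, leave the supplements and replicate numbers alone. Change the base, beginning with Neurobasal/B-27, and confirm that the co-culture differentiates and responds.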